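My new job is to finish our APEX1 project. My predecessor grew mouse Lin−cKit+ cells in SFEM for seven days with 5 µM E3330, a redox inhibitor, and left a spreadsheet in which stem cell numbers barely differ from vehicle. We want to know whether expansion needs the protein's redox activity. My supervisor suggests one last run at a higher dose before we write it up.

Before I spend mice on more drug, I should think about what surrounds these cells. APEX1 redox activity supports interferon-response gene expression. Albumin-containing SFEM encourages differentiation and inflammatory cytokine release, which might supply the very input I am removing. A bigger dose could leave me with another misleading flat line.

So I will vary the medium. Each mouse's cells will go into both SFEM and low-inflammation polyvinyl alcohol (PVA) medium, with and without E3330. For PVA cultures I need F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. I will titrate there and confirm with APX2009, starting around 2 µM.

I want absolute Lin−Sca-1+cKit+CD150+CD48− counts on days 3 and 7, because a percentage can climb while the population shrinks. For each mouse, I will subtract log(drug/vehicle) in SFEM from the same quantity in PVA. A mean reliably below zero would tell me that our old conditions hid an effect.

That would not prove cytokine compensation, since albumin might simply bind E3330. I will measure free drug in both media before offering an explanation.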